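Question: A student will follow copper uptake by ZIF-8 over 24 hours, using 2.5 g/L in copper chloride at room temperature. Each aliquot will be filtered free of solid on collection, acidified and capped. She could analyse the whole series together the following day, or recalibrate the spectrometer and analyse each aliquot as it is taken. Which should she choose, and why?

Model answer: Samples from a changing system are being kept waiting, which matters if the change can continue in the vial. A sorbent that transforms may return captured metal to solution, so a stored early sample could come to resemble a late one. ZIF-8 can give up roughly a fifth to a quarter of its early copper load, probably owing to weak binding and structural collapse. Evidence across laboratories is mixed, and her time course is the way to check it.

Such release needs the loaded solid to remain in contact with the liquid. Her vials contain no solid, so there is no source of further copper, and the acid keeps what is present dissolved. She should analyse the series together, as is usual. This saves instrument time and puts every point on one calibration.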